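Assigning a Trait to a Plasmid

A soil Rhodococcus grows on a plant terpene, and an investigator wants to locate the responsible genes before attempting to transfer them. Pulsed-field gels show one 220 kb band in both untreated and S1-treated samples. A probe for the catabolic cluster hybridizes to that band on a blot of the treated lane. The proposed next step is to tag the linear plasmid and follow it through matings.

The cluster's carrier must be identified first. Matching bands give only a minimum count, because a similarly sized circle can remain in the untreated well and join the band after S1. Sequence the strain, then hybridize both lanes, wells included, with cluster and replicon-specific probes. A cluster signal that shifts from well to band places the genes on a retained circle. Signal in both bands leaves topology open, since some circles migrate untreated. Cut once, far from the putative ends: a circle yields one full-length fragment, and a linear plasmid yields two shorter ones.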